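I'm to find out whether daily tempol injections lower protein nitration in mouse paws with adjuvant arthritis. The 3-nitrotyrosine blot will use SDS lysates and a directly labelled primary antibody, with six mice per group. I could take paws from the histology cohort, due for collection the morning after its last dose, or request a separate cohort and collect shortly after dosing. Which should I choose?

The usual worry is that an anti-mouse secondary will light up immunoglobulin in inflamed tissue, but this blot has no secondary.

What bothers me is the overnight gap between a short-lived stimulus and its measurement. A system that is pushed briefly can return to where it was, leaving nothing for a latecomer to see. Pupils constrict for a moment when people view motion illusions, and an analyst who drops the first second misses the dip and sees only widening.

My injection is the push, and continuing arthritis could restore nitration by morning. Sharing the histology cohort would save mice, but I might report that tempol does nothing in the paw when it acts after every dose. I know that in imiquimod-inflamed mouse skin, 3-nitrotyrosine is down within 30 minutes of tempol and back at diseased levels by 24 hours, although the disease improves. Rapid replacement of nitrated proteins is a plausible, untested explanation. For paws, I have only a suspicion.

I'll request the separate cohort, starting with a pilot at 30 minutes, a few hours and 24 hours. Each time gets its own vehicle group, and healthy paws will tell me whether arthritis raises the signal at all. I'll stagger the injections, snap-freeze each paw at once, and report the interval beside every result.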